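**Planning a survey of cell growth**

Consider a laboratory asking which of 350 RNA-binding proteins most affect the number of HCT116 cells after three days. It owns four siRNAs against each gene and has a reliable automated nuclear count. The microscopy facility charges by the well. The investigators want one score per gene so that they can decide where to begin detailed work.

Testing the siRNAs individually and averaging takes 1,400 wells per replicate. Pooling them takes 350 and can order the genes at least as reproducibly.

Combine the four equally at the total concentration used for one, such as 20 nM, and perform two independent screens. Transform counts to y = log2(count + 1). Provided most genes have little effect, standardize over each plate's library wells with z = (y − median)/(1.4826 × median absolute deviation). Rank genes by their mean z.

Once duplicates agree, devote spare capacity to new sequences, tested singly, against the leading genes. The dominant error is the off-target bias of particular sequences. It returns with every repeat, so even a consistent hit may be false.

The evidence for pooling is limited, and some laboratories have favored singles. To check locally, screen a subset in both formats with equal replication, and correlate each with averaged independent siRNAs from a second vendor. Expect low values, bootstrap the difference over genes, and retain pools unless singles are plainly better.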